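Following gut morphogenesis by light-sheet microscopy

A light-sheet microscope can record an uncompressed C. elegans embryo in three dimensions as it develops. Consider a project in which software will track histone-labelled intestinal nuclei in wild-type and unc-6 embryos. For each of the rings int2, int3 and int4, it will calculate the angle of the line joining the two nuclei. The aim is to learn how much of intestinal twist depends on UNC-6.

The most important addition to this design is a membrane channel. In unc-6 embryos, a ring's nuclei can lie dorsal and ventral while its cell outlines show that rotation is defective. This has been seen, though never put into numbers. Since the ring consists of whole cells, even flawless nuclear tracking could make a nearly fully penetrant defect appear minor.

First, label intestinal membranes in both strains, and keep the mounting free of compression.

Second, begin low-intensity recordings before rotation. Identify the left and right cells of each ring and follow their outlines. The recordings are adequate if no cell is lost along the way and wild-type int2 reliably turns clockwise when viewed from the front. Make sure the software has not mirrored the volume.

Third, obtain a detailed volume of stage-matched embryos between 393 and 441 minutes, bearing in mind that muscles start moving at about 409 minutes. If the light sheet cannot resolve the boundaries, use a confocal microscope. There, high-resolution imaging of mCherry membranes takes enough light that you should budget one stack per embryo.

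Fourth, make a transverse projection of each ring and mark the dorsal and ventral midlines. After normal rotation, the cell that began on the right is roughly centred beneath the dorsal midline, with its left partner above the ventral one. Expect all three rings to finish in about four fifths of wild-type embryos and in hardly any unc-6 embryos. If most controls fail, revisit the imaging and staging.

Fifth, tabulate which way each ring turns independently of how far. Roughly one mutant in three completes int2 rotation, usually counterclockwise, and a final nuclear axis looks the same after either turn.

Base the conclusion about UNC-6 on boundary positions and tracked direction, and report the software's angles only as measurements of nuclear position.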